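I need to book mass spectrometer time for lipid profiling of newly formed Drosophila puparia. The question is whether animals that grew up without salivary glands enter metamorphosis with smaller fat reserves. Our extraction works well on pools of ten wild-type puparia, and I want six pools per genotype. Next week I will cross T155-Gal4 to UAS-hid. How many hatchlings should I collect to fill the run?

That cross is unlikely to supply any puparia. T155, like AB1, C147 and 34B, is lethal with hid, probably through expression outside the glands. Substitute GawB-derived hsp70-Gal4, which is active in larval glands without heat shock. Rear both genotypes on fresh, moist yeast paste at 25°C, always staying below 30°C to avoid body-wide induction. Verify gland loss with nuclear GFP against reporter-only controls. Because the yield is unknown, measure the fraction pupariating before you book, then collect at least 60 divided by that fraction's lower confidence limit.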